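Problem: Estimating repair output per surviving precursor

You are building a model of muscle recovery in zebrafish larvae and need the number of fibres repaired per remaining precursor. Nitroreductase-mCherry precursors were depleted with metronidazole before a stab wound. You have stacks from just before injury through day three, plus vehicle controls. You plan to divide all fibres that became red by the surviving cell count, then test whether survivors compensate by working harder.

Correct the numerator first, or you may infer compensation that does not exist. Injured fibres can redden without fusion, probably by absorbing mCherry from killed cells. Vehicle larvae lack this effect, so normalising to them leaves it in.

Track each fibre. Exclude those red before injury and those that light up within hours, only at ablated wounds, then fade. Count only lasting label arising from about one to two days, as timed in vehicle controls. Divide by intact mononucleate precursors, omitting debris-laden phagocytes, and report the exclusions.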